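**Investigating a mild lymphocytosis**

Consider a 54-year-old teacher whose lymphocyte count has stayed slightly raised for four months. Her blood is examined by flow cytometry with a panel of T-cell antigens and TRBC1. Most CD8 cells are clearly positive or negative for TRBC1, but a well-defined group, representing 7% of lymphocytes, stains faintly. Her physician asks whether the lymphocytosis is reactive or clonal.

These data support neither answer yet. Report the faint subset and its size as indeterminate for clonality, mention possible artefact, and recommend dual staining. TRBC1 used alone may create such subsets in roughly one specimen in four, including benign ones, although that estimate is uncertain and worth checking against local controls.

To resolve the finding, exclude γδ cells and outline the suspect population with antigens such as CD2, CD5 and CD7. Cells picked for faint TRBC1 will inevitably look alike for TRBC1.

Next, combine TRBC1 and TRBC2 antibodies in one tube and gather a minimum of 200 events from that population. Normal background cells should fall into two separate clouds. Divide TRBC2-positive by TRBC1-positive events: polytypic CD8 cells give about 1.8, while results above 5.7 or below 0.18 signify restriction. Poor surface expression of CD3 or TRBC calls for a cytoplasmic repeat.

The term "T-cell clone of uncertain significance" requires proven restriction. Its uncertainty concerns what a clone means for the patient, so it must never stand in for doubt that one exists.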